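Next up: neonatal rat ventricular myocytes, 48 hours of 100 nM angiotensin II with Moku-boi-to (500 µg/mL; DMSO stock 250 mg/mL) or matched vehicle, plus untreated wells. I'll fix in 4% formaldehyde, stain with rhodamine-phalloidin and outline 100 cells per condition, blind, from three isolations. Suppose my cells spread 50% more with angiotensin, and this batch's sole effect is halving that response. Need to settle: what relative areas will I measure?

The obvious calculation starts with untreated cells at a mean area of 1.00. Angiotensin II plus vehicle raises that to 1.50. Halving the response means halving the added 0.50, so angiotensin II plus Moku-boi-to gives 1.25.

What could undo this is injury from the extract. A concentration of 500 µg/mL is substantial, and cells that retract or round up would have smaller outlines, which could pass for reduced hypertrophy. For that to alter my prediction, though, the extract would need a second action that shrinks or damages cells independently of angiotensin. I have supposed that this batch's sole effect is to halve the response, so there is no extra shrinkage to subtract. Toxicity would be a question if I were inferring the action of an uncharacterised batch from smaller cells, but here I am predicting areas from a specified action.

The stock is diluted 500-fold, giving 0.2% DMSO, which these cells generally tolerate and which the matched vehicle shares. Fixation and staining are also the same throughout, so any proportional shrinkage during processing cancels in the ratios. Phalloidin outlines report spread area, which is exactly the quantity that I have supposed changes.

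Individual myocytes will vary widely in size, and the distributions will overlap, but averaging 100 blindly outlined cells per condition should bring the means reasonably close to the predicted values. I will normalise to the untreated mean within each isolation and treat the three isolations as the replicates.

The simple calculation holds. I should measure relative areas of about 1.00 for untreated cells, 1.50 for angiotensin II with vehicle and 1.25 for angiotensin II with Moku-boi-to. The medicine-treated cells will be roughly 17% smaller than those given angiotensin and vehicle, and 25% larger than untreated cells.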